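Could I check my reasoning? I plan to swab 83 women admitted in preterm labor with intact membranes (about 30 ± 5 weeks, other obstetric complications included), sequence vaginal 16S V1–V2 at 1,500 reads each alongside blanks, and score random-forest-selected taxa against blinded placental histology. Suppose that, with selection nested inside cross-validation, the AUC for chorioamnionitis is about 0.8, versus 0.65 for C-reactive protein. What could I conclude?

Nesting the selection inside cross-validation removes the main way a random forest flatters itself in a small cohort, so the next thing I'd consider is who is in that cohort. Histological chorioamnionitis is commoner in earlier deliveries, while women near term or with abruption, hypertension or uterine malformation may labor for other reasons and supply easy negatives. To manufacture an AUC of 0.8, though, the taxa would have to track gestational age or those complications strongly. Vaginal communities are fairly stable over this part of pregnancy, and the score sees only taxa, so that seems unlikely. These are also the women in whom you would use the test, and both markers face the same mix. Case mix may shift the accuracy and best cutoff somewhat, which you can gauge by adjusting for gestational age and omitting the complicated cases.

I also considered the shallow sequencing. At 1,500 reads, a taxon at 1% yields about 15 reads, which is adequate for the major community patterns. Missing rare organisms would tend to weaken prediction, and the blanks cover reagent contamination in what are usually bacteria-rich samples.

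Precision matters more for the comparison. If roughly half the women have chorioamnionitis, a rough 95% interval is 0.70 to 0.90 for your score and 0.53 to 0.77 for C-reactive protein. Your score would be well clear of chance, but the 0.15 advantage would be around the edge of what 83 women can resolve, so it needs a paired comparison using the held-out predictions.

You could conclude that vaginal microbiota at admission carry useful predictive information about histological chorioamnionitis in this population, and probably discriminate better than C-reactive protein. That is a promising, internally validated result. The size of the advantage and any clinical cutoff need an independent cohort, and the selected taxa are markers that need not be the organisms inflaming the placenta.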